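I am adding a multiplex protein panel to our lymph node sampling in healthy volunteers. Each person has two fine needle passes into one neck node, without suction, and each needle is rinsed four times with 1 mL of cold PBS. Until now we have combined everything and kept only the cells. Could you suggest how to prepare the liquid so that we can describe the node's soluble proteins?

Stop combining the rinses, and send the first flush of the second pass for assay. Each needle carries mere microliters, already diluted about a hundredfold by one flush, and adding the weaker rinses pushes more proteins below detection. The first pass may look cleaner, but it tends to recover less protein and vary more between people.

Spin each tube at 400 g for five minutes, store the supernatants individually at −80°C, and combine the pellets as before. Note any redness without excluding samples for it.

To find out what blood contributes, fill a matching needle with the volunteer's finger-prick blood, flush it with 1 mL of PBS, and treat it like the aspirate. Using the same detection threshold rule for both, count the proteins that appear only in the aspirate. These are probably enriched there, although that does not establish local secretion.

Support for choosing the second pass is still limited. If you can, run both first flushes from a few volunteers and compare that count, overall abundance, and correlation between people.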